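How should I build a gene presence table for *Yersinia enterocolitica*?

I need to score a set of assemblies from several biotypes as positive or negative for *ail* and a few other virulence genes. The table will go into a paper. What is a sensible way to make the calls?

Most people would reach for ABRicate with VFDB at 80% identity and 60% coverage. With one database version, however, that misses *ail* throughout collections of biotype 2/3, 4 and 5 carriers. Other genes still appear, so the table looks convincing. A divergent reference is one possible, unconfirmed explanation.

Keep the strong, full-length hits. Whatever your release or biotype, believe *ail* negatives only if the same pipeline detects known *Y. enterocolitica* carriers of your lineages. Otherwise, annotate with Bakta 1.10.1 and extract the gene by script, which recovers the missed carriers.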